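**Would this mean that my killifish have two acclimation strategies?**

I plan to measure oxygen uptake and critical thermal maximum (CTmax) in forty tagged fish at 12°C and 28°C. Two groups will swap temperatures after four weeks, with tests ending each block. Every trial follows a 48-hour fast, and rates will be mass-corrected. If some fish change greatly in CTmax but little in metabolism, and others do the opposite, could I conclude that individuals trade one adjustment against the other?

**Best answer**

Most people would ask whether digestion distorts the oxygen readings, but your fast covers that.

I would look at the fact that animals measured alike will have lived differently beforehand. A physiological state can survive well beyond the conditions that set it. Cereal breeders meet this when the same leaf-freezing assay predicts hardiness better in late winter than just after hardening, possibly because the intervening frosts change the leaves' membranes.

Your equivalent of that weather is the first block. Killifish acclimated and tested warm retain roughly 1°C of extra CTmax, and a lower metabolic rate, after four weeks in the cold. Slow cold acclimation, hardening from the warm trial, or both may be responsible. Going cold first doesn't detectably alter warm results. Your warm-first fish should therefore show smaller CTmax changes and larger metabolic ones. The schedule alone could create your two strategies, so you couldn't yet claim a trade-off.

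Equal group sizes won't cancel an effect that runs one way. Since individuals are your interest, run them all cold first, then give them four weeks warm, alongside constant-temperature controls. If you keep the swap, try six to eight weeks for the warm-to-cold leg, though that isn't proven sufficient. Estimate the order effect at each temperature, with confidence intervals, and see whether the relationship holds within both order groups.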